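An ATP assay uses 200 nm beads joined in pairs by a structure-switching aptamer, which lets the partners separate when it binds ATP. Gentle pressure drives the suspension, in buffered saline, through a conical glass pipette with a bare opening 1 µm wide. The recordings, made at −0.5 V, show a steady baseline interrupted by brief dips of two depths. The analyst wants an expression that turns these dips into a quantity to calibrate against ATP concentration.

Begin with what changes the resistance. When aptamers line a narrow, rectifying pore, switching alters the lining's charge density and ion permeability. Those effects tend to cancel on the high-current branch, so one reads the low-current branch. Here the opening is bare and a micrometre wide. The signal comes from beads displacing electrolyte, so ordinary blockage analysis applies at the existing voltage.

The open pipette passes I0 = V/R. A particle adds resistance ΔR, giving I = V/(R + ΔR). The fractional dip is therefore

(|I0| − |I|)/|I0| = ΔR/(R + ΔR) ≈ ΔR/R.

The voltage has dropped out, along with its sign. For particles much smaller than the opening, ΔR is roughly proportional to particle volume, so a pair gives about twice the dip of a single bead.

Count the shallow dips, N1, and the deep dips, N2. Because pressure-driven flow carries both kinds alike, the fraction of beads that are unpaired is

f = N1/(N1 + 2·N2).

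Subtract the blank's value of f and calibrate the difference against ATP standards.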